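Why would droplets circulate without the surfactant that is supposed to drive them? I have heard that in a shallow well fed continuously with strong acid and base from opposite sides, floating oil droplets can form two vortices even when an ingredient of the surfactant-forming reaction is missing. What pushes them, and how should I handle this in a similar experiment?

The feeds drive those vortices, as seen in an amine and aldehyde emulsion, but how they do it is unsettled. Buoyancy is a candidate, since 2 M NaOH is about 5% denser than 2 M HCl. So is Marangoni flow arising from the emulsifier, oils, salt or neutralisation heat. Clustering in that emulsion does need the product.

You can proceed without knowing the mechanism. Drop each precursor in turn at unchanged feeds and depth, and assess flow pattern, speed and clustering individually. Attribute to your surfactant only what both omissions remove or clearly reduce.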